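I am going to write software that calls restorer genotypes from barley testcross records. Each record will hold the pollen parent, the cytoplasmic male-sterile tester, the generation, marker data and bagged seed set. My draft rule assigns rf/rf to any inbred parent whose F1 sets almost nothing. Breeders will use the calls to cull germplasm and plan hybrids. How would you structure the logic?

Have a sterile F1 trigger a backcross request. In kotschyi-cytoplasm wheat tested on Pavon 1RS.1BL, some such families regain normal single-copy fertility after one backcross. Whatever produces that change, your rule would miscall them, and barley deserves the same check. Request F1 × maintainer progeny, selected for one copy of the parent's restorer region and scored under bags beside controls. Report recovery as "restores in this background", and refer continued sterility for further backcrosses and another tester. Recommend hybrids only from their own F1 records, and replace the automatic rf/rf with "undetermined".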